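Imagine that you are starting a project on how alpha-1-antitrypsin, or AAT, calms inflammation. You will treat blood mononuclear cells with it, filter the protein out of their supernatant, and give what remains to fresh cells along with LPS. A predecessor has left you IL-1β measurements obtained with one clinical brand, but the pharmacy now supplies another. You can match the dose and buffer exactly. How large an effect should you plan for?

Most of you would take the old effect and shave a little off. Yet the right forecast may be zero.

AAT has just one cysteine, Cys232, and the filtrate's activity follows whether its thiol is free. Often it is capped in a disulfide. A reducing step during purification should uncap it, whereas changing the buffer will not. So Zemaira, made with such a step, can lower IL-1β by a quarter to a little over half, while thiol-poor Prolastin should do little or nothing. And please leave ATP experiments out of your forecast, because there the oxidized protein is the active form.

Before borrowing any number, ask how your brand was made. Exchange the buffer, run a fluorimetric thiol assay, subtract the blank, and divide by protein molarity, taking 4 mg/ml as 77 µM. Compare that with a lot known to work, as there is no validated threshold. If yours is low, obtain thiol-rich material and keep yours as a comparator. Finally, size the study from your own pilot. This relationship rests on few donors, and causation is unproven.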